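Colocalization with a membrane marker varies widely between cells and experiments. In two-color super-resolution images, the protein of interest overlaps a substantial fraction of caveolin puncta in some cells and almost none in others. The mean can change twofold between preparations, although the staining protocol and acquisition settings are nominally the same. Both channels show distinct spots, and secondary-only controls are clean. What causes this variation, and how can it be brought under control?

My first suspect is that the overlap score is tracking spot density and detection. A cell with more of your protein, or brighter staining, yields more detected spots and more chance overlap. You can test this on existing images by plotting each cell's overlap against spot density and brightness, then recalculating after shifting one channel about 500 nm within a membrane mask. If subtracting that chance value removes most of the variation, report the corrected figure. Set detection thresholds relative to local noise, and if the protein is transfected, use a narrow, low expression range.

Next most likely is cell state. Caveolae vary with confluence, passage and membrane tension, and they gather at the rear of migrating cells. Standardize seeding density, time since plating and serum, and always image the same region of basal membrane. Check some cells with cavin1, because not every caveolin spot is a caveola.

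Third is fixation and permeabilization, which would particularly explain shifts between preparations. Caveolin staining depends strongly on both, and detergent can extract its partners. Use fresh, warm 4% paraformaldehyde for a timed 15 minutes, avoid cold washes beforehand, and keep to one antibody lot. Clean secondary-only controls don't establish primary specificity, so confirm that with a knockdown.

Finally, channel misalignment of a few tens of nanometers can change the score substantially. Check it each session with multicolor beads or caveolin labeled in both colors. The latter also shows the highest overlap you can expect.

To separate these, fix three independent cultures in duplicate, stain the duplicates on different days, and image everything in one session, revisiting one slide later. Differences between duplicates point to staining, differences between cultures to biology or fixation, and a change on the revisited slide to the microscope.

If cells still differ after that, the heterogeneity is probably real. Show every cell, use preparations as your replicates, and compare conditions only within the same batch.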